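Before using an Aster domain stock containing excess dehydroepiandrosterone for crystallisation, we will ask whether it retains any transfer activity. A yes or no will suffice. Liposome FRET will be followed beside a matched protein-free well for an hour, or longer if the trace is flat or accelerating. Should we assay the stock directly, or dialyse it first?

The protein will reach the membranes already loaded with a lipophilic ligand, and such ligands can suppress activity temporarily while they redistribute. Aster domains premixed with steroid lag and then transfer rapidly, probably because the steroid passes into the liposomes. Anyone measuring inhibition would overestimate it from the initial slope, and should put steroid with liposomes before adding protein.

For that delay to mislead, however, the conclusion must depend on a rate or on a recording that stops too soon. You ask only whether transfer ever exceeds background, and you will keep watching. A late start gives the same yes as a prompt one. Dialysis would cost time and protein without changing the answer, so assay the stock directly as planned.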